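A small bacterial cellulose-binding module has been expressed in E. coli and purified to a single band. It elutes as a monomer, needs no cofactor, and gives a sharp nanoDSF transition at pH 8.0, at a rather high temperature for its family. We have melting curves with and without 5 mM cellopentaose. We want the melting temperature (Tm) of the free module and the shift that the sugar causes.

Melt untreated samples beside samples whose protein, buffer and sugar have each been treated with Chelex, a resin that removes metal ions. The reason follows from what sets Tm.

At Tm, half the protein is unfolded. Anything that binds one site only in the folded state multiplies the folded-to-unfolded ratio by (1 + [X]/Kd), where [X] is its free concentration and Kd its dissociation constant. It therefore raises Tm whether or not you added it. Surface histidines, carboxylates and terminal amines can collect stray zinc and carry it through chromatography, so the observed Tm may include a metal contribution. The sugar can supply more, since a 0.1 mol% impurity at 5 mM gives 5 µM metal. Replicates share these contributions and cannot reveal them. To isolate them, remove the metal:

1. Reserve half of each stock untreated.
2. Wash the alkaline resin and equilibrate it in assay buffer until the pH holds.
3. Gently mix protein, buffer and sugar separately with about 50 mg of resin per mL for an hour.
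4. Remove the resin, use metal-free plastic, and recheck pH and protein concentration.
5. Melt both sets with and without sugar, in triplicate at matched concentration and ramp rate, at every pH you will report.

Two subtractions then separate the effects:

Treatment effect = Tm(untreated) − Tm(treated).

Sugar shift = Tm(treated, with sugar) − Tm(treated, alone).

If the treatment effect clearly exceeds scatter, confirm that about 1 mM EDTA gives a similar Tm and that a second treatment lowers it no further. Adding back about one equivalent of the suspected metal should raise it again, which argues against protein damage.

Report the treated baseline and state the treatment. How often stray metal matters is not established, but if neither resin nor EDTA moves your Tm, exchangeable metal is unlikely to contribute. Neither removes bound organic molecules.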